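In at least some 5 µm formalin-fixed, paraffin-embedded (FFPE) human brain sections, computational scattered light imaging (ComSLI) gives fiber orientations in both white and gray matter while the section is still in paraffin. After xylene dewaxing, the same unstained section still gives white matter orientations, but gray matter drops into the noise. Routinely dewaxing before a label-free scan can therefore cost you the gray matter map.

For label-free gray matter orientations, scan in paraffin, before dewaxing. You can still stain and rescan the section afterward. Waxed sections are much brighter, so set their exposure separately. A workable setting on one camera and lamp is 7 ms, against 125 ms for other sections; adjust it for your equipment. Gray matter orientations in wax broadly resemble those after staining, although their accuracy against an independent method is unproven.

Staining with hematoxylin and eosin or Luxol fast blue brings back some gray matter orientations, but recovery may be only partial. Routine stained slides can still give usable gray matter maps.

One possible but unproven explanation for the loss is that wax increases refractive index differences in the tissue and xylene treatment nearly removes them. Alternatively, leftover xylene or mountant could be masking the signal reversibly, in which case water or a longer exposure might recover it.

If you need label-free maps from sections that are already dewaxed, check a spare first. Rehydrate it through graded ethanol to water and scan with the exposure just below saturation. Look in gray matter for clear pairs of scattering peaks whose orientations agree between neighboring pixels and do not follow knife marks or scratches. Ideally, compare with an adjacent section still in wax. If such peaks are present, scan your dewaxed sections that way. Otherwise, cut new sections and scan them in paraffin.

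The loss occurs in hippocampus and visual cortex. Human tongue muscle cut at 4 to 15 µm, with exposure set for each sample, gives similar results across preparation stages, including in paraffin. With other tissues, solvents or thicknesses, scan before dewaxing until you know that the signal survives, and compare specimens at the same preparation stage.

If you need only white matter, scan at whichever stage is convenient. If you need gray matter without a stain, scan before you remove the wax.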